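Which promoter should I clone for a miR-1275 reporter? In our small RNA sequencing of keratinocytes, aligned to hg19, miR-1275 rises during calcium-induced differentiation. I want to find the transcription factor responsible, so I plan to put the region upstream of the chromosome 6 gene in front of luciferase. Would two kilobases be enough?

Those counts arise by matching short reads to a reference, and hg19 omits most ribosomal DNA. Because miR-1275 also matches transcribed ribosomal repeats, you could be cloning the wrong promoter. First search a telomere-to-telomere assembly with the mature sequence, treating each match as a candidate. Transcription alone does not prove that the repeats supply mature RNA, and deleting the annotated gene can abolish the signal. Labs' results are mixed, so check your keratinocytes: delete the chromosome 6 hairpin, confirm by sequencing, and measure mature miR-1275 against differentiated parental cells. If it disappears, build your reporter.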